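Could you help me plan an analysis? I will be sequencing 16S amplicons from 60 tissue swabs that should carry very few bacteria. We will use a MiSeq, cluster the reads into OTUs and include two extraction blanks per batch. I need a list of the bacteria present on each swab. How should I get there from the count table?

Subtracting blank taxa will leave many false positives, because minor contaminants come and go between reactions. Split one blank extract into five PCRs. If they share a dominant contaminant, find the most abundant of your blanks' leading contaminants within each swab.

Accept taxa above it. Omit those below 20% of it, tuning that fraction on your blanks and expecting to lose some real ones. Call those between likely only if every blank lacks them.

Without that reference, measure bacterial load. Where it is low, run replicate PCRs and keep only recurring taxa that controls cannot explain.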